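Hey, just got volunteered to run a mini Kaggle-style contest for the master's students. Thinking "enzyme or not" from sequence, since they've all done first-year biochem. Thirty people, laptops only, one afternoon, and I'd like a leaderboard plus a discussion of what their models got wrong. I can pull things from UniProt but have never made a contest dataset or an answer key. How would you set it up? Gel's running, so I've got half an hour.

I'd use a private Kaggle community competition, which handles scoring and the leaderboard. While the gel runs, download reviewed UniProt entries of 50 to 600 residues, with sequences, names, families, EC numbers, catalytic activity comments and GO terms.

- Label entries with EC numbers as enzymes. Negatives need a known noncatalytic function and no catalytic annotation, including GO terms. Even well-annotated enzymes can lack EC numbers, so drop negatives with enzyme-like names or families to avoid penalizing correct predictions.
- Cluster with MMseqs2 at 30% identity, keep one protein per cluster and sample 2,500 per class.
- Release 4,000 labelled sequences and 1,000 unlabelled ones, all with anonymous IDs. The withheld labels are your answer key.
- Score accuracy, reserving half the test set for the final ranking.

Provide a starter notebook using amino acid composition and logistic regression, and test a submission yourself. For discussion, plant lysozyme and its noncatalytic relative alpha-lactalbumin in the test set, labelled by hand.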